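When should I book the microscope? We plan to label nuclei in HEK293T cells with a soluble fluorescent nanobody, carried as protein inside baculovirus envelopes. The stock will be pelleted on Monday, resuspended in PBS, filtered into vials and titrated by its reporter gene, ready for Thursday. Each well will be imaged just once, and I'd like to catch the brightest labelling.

With one exposure per well, cumulative bleaching won't dictate your schedule. Before booking, though, notice that your label is unsecured during processing. Preparation can succeed by its own standard while losing the most delicate ingredient. Chemically cleared rice leaves, for example, can be beautifully transparent yet lose their fluorescence, possibly because fixative penetrated poorly.

Your equivalent would be a good titre with little nanobody, making every time point look wrong. Filtering concentrated baculovirus can drastically lower protein delivery while sparing gene delivery, probably by breaking the envelope.

On Monday, filter the dilute supernatant through 0.45 µm PVDF before pelleting, then stay aseptic and fill the vials directly. Check this and any later handling by nanobody fluorescence in cells. Book 4–8 hours after addition, when cargo signal usually peaks, and confirm that window in a Wednesday pilot.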